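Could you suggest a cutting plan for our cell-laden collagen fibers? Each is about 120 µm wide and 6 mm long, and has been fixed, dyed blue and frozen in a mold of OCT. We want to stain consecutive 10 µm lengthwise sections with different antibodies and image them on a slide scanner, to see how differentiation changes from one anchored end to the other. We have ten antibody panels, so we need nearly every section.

Re-embed each fiber on OCT that the cryostat has already cut flat. Face a plain bed on the chuck, lock the head angle and mark the chuck's rotation. Free the cold fiber from its old OCT, lay its whole length against the bed, cover with chilled OCT and freeze immediately. Retract the head, reseat at the mark and cut once the temperature settles.

The fiber now lies in the cutting plane. Squaring up the original block leaves any internal tilt, and about 1.2° would cost you every full-length section. Check antibody staining on a spare first.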